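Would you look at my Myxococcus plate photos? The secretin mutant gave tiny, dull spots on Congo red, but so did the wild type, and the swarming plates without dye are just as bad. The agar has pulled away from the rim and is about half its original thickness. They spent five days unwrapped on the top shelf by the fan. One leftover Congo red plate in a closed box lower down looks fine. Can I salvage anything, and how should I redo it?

I can't see the photos here, but your description points clearly to the plates drying out by the fan. Halving the thickness roughly doubles the agar, salt and dye concentrations, and Myxococcus spreads poorly on a dry surface. The poor wild type, equally bad dye-free plates and healthy boxed plate all fit.

You can't salvage the comparison, so draw no conclusions about the mutant. Cells may be recoverable, but frozen stocks are a better start.

1. Pour fresh plates at 25 to 30 ml per 90 mm dish. For motility, use 0.4% agar for social and 1.5% for adventurous movement.
2. Grow both strains to mid-log phase, concentrate to about 5 billion cells per ml, and spot 5 µl in triplicate, with both strains on each plate.
3. Once the spots have soaked in, put the plates in a lidded box with damp paper towel, low down and away from the fan. Keep soft agar lid side up.
4. Incubate at 32°C in the dark, checking that shelf with a thermometer. Photograph swarms at 24, 48 and 72 hours, and Congo red plates through day five.

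If the boxed plate is uninoculated, spot wild type on it now as a quick check. Should that also struggle under humid conditions, look next at the culture and medium batch.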